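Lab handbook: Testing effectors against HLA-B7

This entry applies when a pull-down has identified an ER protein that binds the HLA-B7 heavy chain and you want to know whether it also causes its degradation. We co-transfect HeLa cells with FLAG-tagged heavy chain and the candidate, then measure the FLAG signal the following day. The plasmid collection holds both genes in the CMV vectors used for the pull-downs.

Move the heavy chain to the weaker SFFV U3 promoter, and set its level before adjusting the effector. CMV-driven substrate can be bound yet stay stable, probably because endogenous disposal factors run short.

1. Reclone only the substrate. Simply diluting its CMV plasmid can leave individual cells overloaded.
2. Try 50 to 500 ng per well of a six-well plate, topping up with empty vector so that total DNA stays equal.
3. Divide the substrate's with-effector/without-effector ratio by that of an unrelated FLAG protein in the same vector. This gives the fraction remaining, corrected for general expression effects.
4. Keep the lowest quantifiable dose where that fraction has levelled off. A fraction that is still falling means higher doses were hiding degradation.
5. Now titrate the effector, because an excess can destroy normally resistant proteins.
6. Run a chase to confirm turnover, including a known sensitive substrate so that negatives are interpretable.

This promoter advice rests on qualitative evidence from one effector and substrate family. Existing constructs that pass step 4 may stay, and CMV remains useful for pull-downs.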